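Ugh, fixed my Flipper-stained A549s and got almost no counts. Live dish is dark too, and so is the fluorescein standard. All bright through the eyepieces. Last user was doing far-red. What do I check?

The light path is probably still set for far-red. Dark fluorescein points to the instrument, and the eyepieces bypass the laser and detector.

With the fluorescein in focus, reload a working Flipper configuration. Check the emission filter first (about 600/50 for Flipper, 525/50 for fluorescein), since someone may have swapped it by hand. Then confirm that the pulsed 485 or 488 nm laser is on, with the matching dichroic, and that light goes to the FLIM detector.

If it's still dark, check the shutter, eyepiece selector, detector overload trip and laser sync. Zero sync suggests the trigger is still on the far-red laser. Beyond that, ask facility staff.

Once counts return, try the fixed cells too, since relative lifetime differences can survive paraformaldehyde if cells were stained alive and fixed while still perturbed. Compare only with identically fixed controls. This may not hold in A549s, so check that cells fixed during hypoosmotic swelling read higher than isotonic ones.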